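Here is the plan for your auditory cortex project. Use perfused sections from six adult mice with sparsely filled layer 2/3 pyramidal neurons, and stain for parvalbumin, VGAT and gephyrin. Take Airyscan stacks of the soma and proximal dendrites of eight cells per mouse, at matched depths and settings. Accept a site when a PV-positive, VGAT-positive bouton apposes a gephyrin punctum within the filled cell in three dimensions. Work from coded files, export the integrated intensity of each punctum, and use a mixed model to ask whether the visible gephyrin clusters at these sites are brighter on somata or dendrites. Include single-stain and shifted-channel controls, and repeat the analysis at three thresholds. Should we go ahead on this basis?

Comparing brightness only works if gephyrin is stained and detected about equally well in both compartments. Perfusion fixation can mask the epitope, and antibody penetration falls with depth, so I could lose weak clusters. That would trouble me if I were counting all inhibitory synapses, but my question concerns visible clusters, and each soma shares its fixation and staining with its own proximal dendrites. With depths matched, I see little reason to expect a serious bias between them.

Could I be assigning sites to the wrong cell? PV boutons crowd around somata, and axial resolution remains limited even with Airyscan. Requiring gephyrin to lie inside the fill in three dimensions should exclude most neighbouring synapses, while the shifted channels estimate chance apposition. Parvalbumin alone might also admit excitatory thalamic terminals in auditory cortex, but those would fail the VGAT requirement. Lipofuscin could add somatic signal, although it mostly lies deeper in the cytoplasm and would show in the empty channels of my single stains.

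Integrated intensity reflects size as well as concentration, so adjacent somatic clusters could merge and look like one bright punctum. This seems the likeliest way to get a misleading difference, but an effect produced by segmentation should shift across the three thresholds, and coded files limit my influence over borderline calls. I would in any case be describing total gephyrin signal per visible cluster, which does not establish synaptic strength. Hundreds of puncta could also give false confidence, but the mixed model is there to account for cells within mice and for variation in the compartment difference. Six animals may miss a subtle effect, though the comparison within cells helps considerably.

None of these concerns exposes a gap in the design, so I am happy to go ahead on this basis.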